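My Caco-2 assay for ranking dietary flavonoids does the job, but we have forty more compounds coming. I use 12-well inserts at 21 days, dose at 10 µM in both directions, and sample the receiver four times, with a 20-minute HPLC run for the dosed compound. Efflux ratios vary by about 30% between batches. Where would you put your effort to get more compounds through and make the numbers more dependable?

I'd tackle the HPLC load first, then batch controls.

- Screen with one receiver sample, around 60 to 90 minutes if your existing curves are linear there, plus a final donor sample for recovery. A short core-shell C18 column should bring runs to about five minutes.
- Standardise passage range, seeding and feeding, and check TEER and Lucifer yellow. Include a well-effluxed reference flavonoid on every plate and rank against it.
- Investigate recovery below about 80%, since flavonoids oxidise, stick and become conjugated. Try ascorbate for oxidation, and glucuronidase/sulfatase treatment to reveal conjugates.

A 30% spread between batches is fairly ordinary, so rank in bands and reserve repeat time courses for interesting or borderline compounds. Move to 24-well inserts only if monolayers then become the bottleneck.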